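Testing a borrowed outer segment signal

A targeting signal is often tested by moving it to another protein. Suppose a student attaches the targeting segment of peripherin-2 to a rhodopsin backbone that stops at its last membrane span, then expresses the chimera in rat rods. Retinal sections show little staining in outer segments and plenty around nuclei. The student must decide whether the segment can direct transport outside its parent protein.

Rejecting the segment now would be premature. The backbone has lost the lysine thought to anchor its final helix, which may prevent departure from the endoplasmic reticulum even with a functional signal.

Prepare backbones with and without this lysine, each with and without the segment, and compare the fraction of cellular staining in outer segments. Improvement unique to the doubly supplemented backbone suggests that the original junction concealed signal activity. Only afterward should larger tail elements be restored. Evidence for this effect is narrow, and any rescue must exceed an untargeted reference to demonstrate targeting.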